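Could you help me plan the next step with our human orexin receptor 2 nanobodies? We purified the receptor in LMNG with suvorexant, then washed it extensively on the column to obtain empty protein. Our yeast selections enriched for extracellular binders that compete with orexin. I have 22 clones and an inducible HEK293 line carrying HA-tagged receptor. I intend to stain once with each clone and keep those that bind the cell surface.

The detail that matters is that your antigen was prepared with suvorexant, while your cells will have none. Despite the washing, some clones may recognize cellular receptor only with that drug bound. Residual drug or a detergent-specific conformation could explain this, though neither is established. Your single stain would discard those clones, and after enrichment like yours they could be a substantial share. Evidence across receptors is thin, so measure it directly.

1. Give every clone separate wells with vehicle, suvorexant itself, orexin A, and two antagonists of differing size and substituents.
2. Load cells with 10 µM ligand at 4°C for half an hour.
3. Mix in one volume of nanobody to reach 250 nM, and wait an hour.
4. Carry 5 µM ligand through washing, secondary staining, and reading. Raise the doses if L/(L + Kd), with L the ligand concentration, falls below about 0.99.
5. Accept HA-positive signals fivefold above ligand-matched parental cells in any condition.

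Titrate drug-dependent hits with and without their partner, and keep them as candidate allosteric modulators. Test complete negatives after permeabilization before assigning a face.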